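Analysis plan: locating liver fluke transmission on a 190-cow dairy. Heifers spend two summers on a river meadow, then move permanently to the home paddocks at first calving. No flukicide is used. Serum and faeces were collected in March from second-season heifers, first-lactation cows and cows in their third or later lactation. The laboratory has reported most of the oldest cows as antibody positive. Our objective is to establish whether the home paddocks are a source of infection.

Conventionally, positive old cows would implicate their present paddocks, but untreated heifer infections can apparently keep many cows seropositive for years. We will therefore plot numerical ELISA values against age, alongside coproantigen and egg counts. Modest, declining antibodies with few eggs will suggest persistence. Sustained high antibodies with strong coproantigen and several shedders will suggest reinfection. Because these patterns rest on limited evidence, we will also retest initially seronegative cows at housing. We will attribute transmission to the home paddocks only if cows seroconvert with other exposures, including dry-period grazing, excluded.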